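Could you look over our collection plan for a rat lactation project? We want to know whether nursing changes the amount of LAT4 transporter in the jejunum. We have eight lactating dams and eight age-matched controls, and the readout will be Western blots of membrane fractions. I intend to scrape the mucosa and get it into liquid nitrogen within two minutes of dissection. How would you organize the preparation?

I would isolate whole villi. However quickly you freeze it, scraped mucosa can yield badly degraded LAT4, probably because torn cells meet digestive proteases.

Keep everything at 0–4°C, use PBS without calcium or magnesium, and include protease and phosphatase inhibitors.

1. Slit the jejunum, lightly wipe off the mucus, and cut 1–2 cm pieces.
2. Shake them hard for 10 seconds in each of three 20 mL PBS washes.
3. Rotate for 30 minutes in PBS with 2 mM EDTA, then drain.
4. Collect villi in fresh PBS with five gentle inversions, then in another portion with 15 vigorous ones.
5. Pellet at about 400 × g for five minutes and rinse once.
6. Only now sonicate in lysis buffer. Clear at 2,000 × g for 15 minutes, then pellet membranes at 100,000 × g for an hour.

This advice rests on limited experience in mice, so try a spare rat first. Check villus release under a microscope, and look for full-length LAT4 without smaller fragments before using the dams.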